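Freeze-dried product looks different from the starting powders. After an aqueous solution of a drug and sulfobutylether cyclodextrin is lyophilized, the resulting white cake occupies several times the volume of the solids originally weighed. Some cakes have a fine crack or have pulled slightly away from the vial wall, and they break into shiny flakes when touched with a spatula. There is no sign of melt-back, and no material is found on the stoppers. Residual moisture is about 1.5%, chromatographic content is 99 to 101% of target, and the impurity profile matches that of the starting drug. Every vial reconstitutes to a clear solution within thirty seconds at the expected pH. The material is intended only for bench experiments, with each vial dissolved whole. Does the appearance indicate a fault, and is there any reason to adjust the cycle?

No, the appearance is normal, and there is no reason to change the cycle. The cake keeps roughly the volume of the frozen solution, with pores where the ice was, so it is much bulkier than the starting powders. Sulfobutylether cyclodextrin dries to a brittle amorphous glass, which explains the shiny flakes. Fine cracks and slight shrinkage from the wall come from ordinary drying stresses.

Your moisture, content, impurity and reconstitution results all support a sound product, and cosmetic differences do not matter when each vial is dissolved whole. Keep the vials tightly sealed because the cake is hygroscopic, let cold ones reach room temperature before opening, and carry on with your experiments.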